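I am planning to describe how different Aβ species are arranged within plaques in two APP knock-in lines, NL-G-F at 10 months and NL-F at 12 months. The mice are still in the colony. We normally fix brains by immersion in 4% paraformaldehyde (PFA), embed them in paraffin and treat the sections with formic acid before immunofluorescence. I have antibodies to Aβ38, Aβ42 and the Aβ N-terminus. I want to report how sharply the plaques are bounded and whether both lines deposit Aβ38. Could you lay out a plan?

Most people would put every brain in PFA and describe what they see. You should then expect diffuse halos of Aβ38 and N-terminal Aβ around NL-G-F cores, and you may see no plaque Aβ38 in NL-F mice. Those appearances depend on the fixative. NL-G-F plaques look compact after Bouin's or Davidson's fluid, and NL-F plaque Aβ38 becomes visible after Bouin's, although the NL-F evidence is slight. Aβ42 marks plaques either way, so it will not alert you.

The essential step is to give each animal two fixatives.

1. Perfuse with saline or PBS and divide the brain at the midline.
2. Immerse one hemisphere in 4% PFA and the other in Bouin's. One day works. Choose Bouin's because Davidson's is not established for NL-F tissue. Its picric acid is explosive when dry, so do not let residues dry out.
3. Dehydrate and embed both halves alike, and cut 6 µm sections.
4. Dewax, then retrieve with 98% formic acid for four minutes. Do not substitute citrate autoclaving. In NL-G-F tissue it leaves the Aβ38 halo in place, and leaves Aβ42 faint after PFA and undetectable after Bouin's.
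5. Stain for N-terminal Aβ, and double-label Aβ38 and Aβ42.
6. Using identical imaging settings, compare plaque edges and Aβ38 signal between the halves of each brain.

Nobody knows why the appearances differ. PFA might let Aβ spread or wash out, or the acidic fixatives might extract, compact or mask a real, loose deposit. The sharper image is therefore not necessarily the truer one.

Where the hemispheres agree across animals, keep your usual protocol. Where they differ, report the feature as fixative-dependent, compare the lines only within one fixative, and obtain independent evidence before calling either appearance native.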